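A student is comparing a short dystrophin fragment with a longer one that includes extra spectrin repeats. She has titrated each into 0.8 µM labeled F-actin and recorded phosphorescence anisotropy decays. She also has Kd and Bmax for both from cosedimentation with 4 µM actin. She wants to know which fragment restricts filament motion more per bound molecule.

**Most people would calculate occupancy from those constants. What is the risk?**
They may not hold at 0.8 µM, even with depletion correction. Overestimating occupancy twofold halves the apparent effect per molecule.

**Would verifying the longer fragment suffice?**
No. One construct can follow predictions while its relative does not. Evidence on how often is scarce, so test both.

**What should she do?**
She should pellet each with 0.8 µM actin in fivefold larger volumes, matching label, stabilizer, buffer and temperature throughout the titration, then plot restriction against measured molecules bound per protomer.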